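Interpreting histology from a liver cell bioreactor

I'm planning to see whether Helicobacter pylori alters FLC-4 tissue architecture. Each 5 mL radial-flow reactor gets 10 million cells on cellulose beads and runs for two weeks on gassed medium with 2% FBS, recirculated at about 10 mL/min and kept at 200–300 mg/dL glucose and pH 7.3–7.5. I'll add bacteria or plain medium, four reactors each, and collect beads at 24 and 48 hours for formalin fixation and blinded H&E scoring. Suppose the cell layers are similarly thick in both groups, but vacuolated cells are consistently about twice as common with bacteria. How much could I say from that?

Vacuolation can also reflect starvation or hypoxia, so it is worth asking whether beads near the outlet see poorer medium, making sampling position matter. At 10 mL/min through 5 mL, medium crosses in 30 seconds or less, too quickly for glucose or waste to change appreciably. Oxygen is the tightest supply, at roughly 2 µmol/min, but even 100 million cells would use only roughly 0.2–0.5 µmol/min. Both groups also share the same flow and have similarly thick layers, so position is not a credible source of a consistent doubling.

With glucose and pH controlled and scoring blinded, the difference can be attributed to adding the bacteria. Report the vacuolated fraction at each time, using the four reactors per group as replicates.

You could say that H. pylori exposure roughly doubles the frequency of vacuolated FLC-4 cells over 24–48 hours, without an evident change in layer thickness. That fits the organism's known vacuolating activity, although H&E alone does not identify the mechanism.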